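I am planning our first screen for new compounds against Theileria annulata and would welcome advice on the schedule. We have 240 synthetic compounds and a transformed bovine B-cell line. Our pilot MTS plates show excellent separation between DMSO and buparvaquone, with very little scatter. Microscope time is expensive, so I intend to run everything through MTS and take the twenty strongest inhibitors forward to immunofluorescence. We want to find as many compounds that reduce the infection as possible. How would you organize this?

Host growth and parasite load can come apart in these cultures. A compound may deplete Theileria about as well as buparvaquone while the B cells proliferate normally for days. MTS would discard that compound and promote ones that merely poison bovine cells. Your clean pilot shows that MTS detects buparvaquone, but it does not validate the assay for other mechanisms.

The essential change is to image every compound, even if you must work through the library in batches.

1. Start at 10 µM for 48 hours, with DMSO and 50 ng/mL buparvaquone on each plate.
2. Fix the cells and label them with DAPI and a parasite nuclear marker such as H3K18me1. Add a schizont surface antibody if you have one.
3. Count the host cells and the parasite nuclei within each, covering at least 50 cells per condition in three experiments. Avoid relying on percent infected, because a cell with a shrunken schizont still scores as infected.
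4. Calculate parasite reduction as 1 − (nuclei per treated cell / nuclei per DMSO cell). Graph this against host count as a fraction of DMSO.
5. Select hits on parasite reduction alone, with a threshold drawn from control variation, such as three standard deviations from DMSO.
6. Use host counts afterward to classify the hits. Normal numbers indicate a host-sparing compound, while reduced numbers call for a toxicity test on uninfected cells. MTS suits that job well.
7. Repeat the hits at lower concentrations and in a second infected line. Verify with DAPI or the surface stain that there is less parasite, since a compound might only dim the nuclear marker.

Consider soft agar afterward, because colony formation can fail while ordinary proliferation continues.

Evidence for host-sparing activity is limited to one chemical family in culture, so I cannot predict whether your library contains any. Imaging will tell you. A hit will show reduced load over days, leaving cure and efficacy in animals untested.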